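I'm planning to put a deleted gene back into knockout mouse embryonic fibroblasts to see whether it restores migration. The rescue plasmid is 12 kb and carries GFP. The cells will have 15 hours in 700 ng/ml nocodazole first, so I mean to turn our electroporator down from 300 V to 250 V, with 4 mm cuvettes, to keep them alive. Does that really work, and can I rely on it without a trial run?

Yes, it works in at least one line of mouse embryonic fibroblasts. There, 300 V with a large plasmid kills most pretreated cells, whereas 250 V after your 15-hour schedule keeps more than four fifths alive and still transfects efficiently. Use 20 µg of ethanol-washed plasmid from a 2 µg/µl stock, in 250 µl of Opti-MEM with GlutaMAX, and give two 10 ms square pulses 10 seconds apart.

You should still do the trial run, because the benefit is not consistent between labs, and your knockout line and machine may respond differently. It only takes until the next day.

Pool the floating and adherent cells from one pretreated flask. Using the same plasmid batch, pulse equal numbers of live cells at each voltage, and plate a matching unpulsed sample to measure survival against. Then count the living green cells from each cuvette, since those are the ones you can assay for migration. If 250 V comes out ahead, use it for both the rescue and the empty-vector control. If not, run both at 300 V.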